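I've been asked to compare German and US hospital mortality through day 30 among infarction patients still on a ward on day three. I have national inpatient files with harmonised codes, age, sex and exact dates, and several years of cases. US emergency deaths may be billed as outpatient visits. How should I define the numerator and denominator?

Small numbers needn't worry me with years of national data. But these files are filtered before I see them, and unequal losses can distort a comparison. Stained bacterial films, for instance, can release different shares of their dye into ethanol, concealing a real difference.

In an all-admissions comparison, billing would hide early US deaths and penalise Germany for including its own. For that to hurt me, the omitted patients would have to belong to my population. They can't, since nobody who dies before admission is on a ward on day three, in either country.

So I'll use ordinary inpatient counts. The denominator is everyone still there on day three, and the numerator is their in-hospital deaths through day 30. I'll standardise by age and sex and compare, noting that US patients go home much sooner, so those still there on day three may be sicker and a gap needn't reflect care.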